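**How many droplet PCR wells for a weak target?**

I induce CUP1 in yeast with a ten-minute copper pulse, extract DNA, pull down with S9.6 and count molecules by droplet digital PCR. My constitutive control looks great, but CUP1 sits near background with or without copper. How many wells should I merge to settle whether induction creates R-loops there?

**Best answer:** Fix the cells during the pulse, before pelleting, with 1% formaldehyde for ten minutes. Use a strain expressing FLAG-tagged RNase H1, then sonicate, pull down with anti-FLAG and count that DNA (R-ChIP).

Extra wells cannot recover hybrids lost during extraction, which probably happens at rapidly activated genes even when a constitutive control works. Look for a copper-dependent gain in IP/input exceeding both copper-treated empty vector and an intergenic site. The readout is indirect and evidence across genes is thin, so run both assays together on CUP1.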